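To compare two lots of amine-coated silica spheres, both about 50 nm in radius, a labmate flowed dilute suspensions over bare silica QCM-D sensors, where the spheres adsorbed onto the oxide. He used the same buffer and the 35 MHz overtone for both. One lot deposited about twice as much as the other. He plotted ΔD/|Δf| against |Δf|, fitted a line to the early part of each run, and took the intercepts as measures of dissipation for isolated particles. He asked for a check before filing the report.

Rejecting these intercepts in haste because the lots bound unequally would throw out a sound analysis. That objection applies to particles held above the sensor by linkers, with gaps of roughly 10 nm or more. Their acoustic ratio drifts as about |Δf|^−0.15 without a measurable plateau, and they should be compared through a in ΔD = a|Δf|^0.85.

These spheres rest directly on the oxide. For adsorbed particles, linear extrapolation of the low-coverage ratio is appropriate, and there is no reason to impose the 0.85 exponent.

He should proceed as he has. With both signals zeroed just before adsorption, fit ΔD/|Δf| = b + m|Δf| over the early points that stand clear of noise and drift, and report b for each lot. Leaving out the later data was also right, because frequency stops being proportional to coverage above about 5%, and dissipation usually peaks near 20%.

The report can be filed with the overtone, buffer, fitting range and uncertainty stated alongside each intercept.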